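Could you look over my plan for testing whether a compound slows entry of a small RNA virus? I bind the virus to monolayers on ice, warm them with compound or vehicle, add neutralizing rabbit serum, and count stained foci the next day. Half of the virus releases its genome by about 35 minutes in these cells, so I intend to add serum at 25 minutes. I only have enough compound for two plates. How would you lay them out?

Keep the compound in the freezer until you have timed escape from that serum. Uptake precedes genome release, yet escape from antibody can register much later. With human astrovirus 1, expect half-times near 45 minutes for genome release and two hours for polyclonal serum. Stopping at 25 minutes could leave too few control foci to show inhibition.

1. Fix the serum dilution, exposure time and temperature.
2. Using vehicle alone, add serum after 0, 5, 10, 20, 30, 60, 120, 180 and 240 minutes of warming, with matching serum-free wells. Some viruses escape within minutes, so keep the early points.
3. Confirm that time zero gives almost no foci. Otherwise, check serum strength and accidental warming.
4. Divide foci with serum by foci without, and interpolate the time giving 0.5. Sample earlier if the first warmed point exceeds that, and later if counts are still rising.
5. Use that time on both plates, with replicate compound and vehicle wells, each normalized to its own serum-free wells.

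Slower entry will appear as a lower escaped fraction.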